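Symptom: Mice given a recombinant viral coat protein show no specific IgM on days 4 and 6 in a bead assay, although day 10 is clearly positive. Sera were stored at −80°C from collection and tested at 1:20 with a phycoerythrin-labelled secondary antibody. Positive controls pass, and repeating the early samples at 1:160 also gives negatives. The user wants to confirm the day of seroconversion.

Likely cause: Active complement can lower signals roughly two- to tenfold, erasing weak positives while strong controls still pass. Dilution can recover abundant IgG but does not rescue scarce IgM.

Remedy: Heat serum once at 56°C for 30 minutes, then dilute to 1:20. Recalculate the cutoff as the mean plus three standard deviations of about 25 identically heated negatives, since background may rise. Results vary among laboratories, so run unheated aliquots alongside. If heating improves separation from negatives, retest the entire time course that way before dating seroconversion.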